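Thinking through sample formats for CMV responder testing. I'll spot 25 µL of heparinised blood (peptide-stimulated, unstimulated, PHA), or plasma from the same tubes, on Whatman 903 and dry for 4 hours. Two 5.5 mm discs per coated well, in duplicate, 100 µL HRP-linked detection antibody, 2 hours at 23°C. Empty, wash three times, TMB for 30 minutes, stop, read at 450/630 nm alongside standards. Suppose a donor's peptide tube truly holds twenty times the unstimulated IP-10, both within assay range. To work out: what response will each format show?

I'll first estimate what reaches each well. Two 5.5 mm discs hold roughly 18 µL of blood, including about 10 µL of plasma, while plasma discs carry perhaps 12 to 15 µL. Both formats therefore deliver similar amounts. A 25 µL blood spot is only about 9 mm across, so I need one spot per disc.

Could elution be too slow? IP-10 is small and should diffuse through wet paper in minutes to tens of minutes, against two hours available. Some will stay behind, but a similar fractional loss from both tubes cancels in the ratio. With both concentrations in range, antibody saturation shouldn't compress it either.

My other concern is haemoglobin, which can oxidise TMB. Each blood well receives roughly 2 to 3 mg, far more than the mass of bound HRP. However, it is a vastly poorer peroxidase, and it leaves with the discs and washes before TMB arrives. At roughly 1 to 2% carryover per wash, only nanograms to tens of nanograms remain in solution, plus a little adsorbed to the well. To halve a twentyfold ratio, background would have to about equal the unstimulated IP-10 signal. That seems unlikely unless the baseline is at the very bottom of the range, provided no discs remain after emptying.

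I expect both dried blood and dried plasma to show a clear peptide response of about twentyfold after conversion through the standard curve, with PHA also positive. Blood may read somewhat lower in absolute terms, but both should identify this donor as a responder.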